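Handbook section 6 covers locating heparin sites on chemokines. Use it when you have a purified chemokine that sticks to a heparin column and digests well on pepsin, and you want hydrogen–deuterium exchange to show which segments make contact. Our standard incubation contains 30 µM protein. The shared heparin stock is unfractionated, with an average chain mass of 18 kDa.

1. Start with five proteins per chain (0.108 mg/mL heparin). Avoid aiming for saturation: chains bind several proteins each, and even 1:1 can cause blanket protection and peptide loss.
2. Also prepare 2:1 (0.27 mg/mL) and free protein, to see which regions respond first.
3. Deuterate each for 30 seconds or less, since local protection may be brief.
4. Keep the least heparin giving a repeatable, localized footprint with good coverage. Reduce it if everything is protected, and raise it gradually if nothing is.
5. Recheck for each chemokine, because experience elsewhere is mixed.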